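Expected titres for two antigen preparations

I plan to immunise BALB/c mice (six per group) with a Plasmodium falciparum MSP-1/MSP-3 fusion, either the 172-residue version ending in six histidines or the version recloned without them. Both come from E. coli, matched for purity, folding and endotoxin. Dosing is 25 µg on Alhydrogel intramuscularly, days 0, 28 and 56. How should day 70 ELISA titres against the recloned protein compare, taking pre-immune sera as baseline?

The obvious expectation is that both groups will reach high, similar titres. They receive the same MSP-1 and MSP-3 sequences, and therefore essentially the same B cell and helper T cell epitopes, with the same dose, adjuvant and schedule. Day 70 is two weeks after the second boost, near the peak of the response.

The histidine tag could undo this if it changed folding, altered delivery by the adjuvant, or drew a substantial share of the response. Folding is matched, as are purity and endotoxin, which removes the likeliest ways for tagged and untagged preparations to differ. Six histidines carry little charge near neutral pH, so they are unlikely to change adsorption to Alhydrogel much. They also make up only about 3.5% of the sequence and are generally a weak epitope. Some mice may make antibodies to the tag or its junction, but these are unlikely to displace the response to the rest of the protein, and tag-specific antibodies will not register on plates coated with the recloned version. Both groups are being measured against the epitopes they share.

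Any remaining tag effect should be small beside the variation between mice, whose titres commonly differ severalfold. With six per group, a gap of up to about twofold in geometric means could readily arise by chance.

The straightforward expectation therefore holds. Both groups should seroconvert strongly, with mostly IgG1 and endpoint titres of very roughly 10^4 to 10^6 depending on the assay cutoff, while pre-immune sera remain at background. Expect overlapping individual titres and no meaningful difference between the two preparations.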